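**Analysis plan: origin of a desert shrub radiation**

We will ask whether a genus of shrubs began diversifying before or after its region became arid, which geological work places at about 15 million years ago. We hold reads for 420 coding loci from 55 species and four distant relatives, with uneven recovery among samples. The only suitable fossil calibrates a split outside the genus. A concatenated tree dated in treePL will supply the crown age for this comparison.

The usual test asks whether one bootstrap interval excludes 15 million years, but that interval ignores processing, which can change relative branch lengths enough to reverse the answer on an unchanged backbone.

We will therefore cross nucleotide and codon-aware alignments with cutoffs of 15%, 50% and 80% of genes per sample, retaining taxa defining the crown and calibrated nodes. Each matrix will receive fresh branch lengths, smoothing cross-validation and bootstrap dating under one calibration. We will report the full sensitivity range. If defensible versions fall on both sides of the onset of aridity, we will call the order unresolved.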